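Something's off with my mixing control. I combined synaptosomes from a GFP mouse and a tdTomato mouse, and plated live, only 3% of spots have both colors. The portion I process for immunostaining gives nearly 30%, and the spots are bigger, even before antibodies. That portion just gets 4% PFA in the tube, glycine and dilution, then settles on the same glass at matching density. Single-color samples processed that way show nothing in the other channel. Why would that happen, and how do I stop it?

The PFA is most likely crosslinking your suspended synaptosomes into clumps, giving bigger spots with both colors. Even brief, cold 1% PFA does this, probably because glycine cannot fully quench its reversible reactions. Your single-color controls rule out bleed-through and fixation-induced autofluorescence.

I would switch to ethylene glycol bis(succinimidyl succinate), or EGS, which glycine permanently quenches:

1. Disperse the sample in cold PBS, keeping it dilute to limit collisions. Avoid Tris, which consumes EGS. Minimize pelleting and delays, which aggregate even unfixed synaptosomes.
2. Add EGS to 2 to 2.5 mM from a fresh 100 mM stock in dry DMSO, mix gently and leave for 10 minutes.
3. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
4. Settle for an hour on aminosilane or polylysine glass, which binds the negatively charged particles without spinning.

Check that your antibodies and fluorescent proteins tolerate EGS. If not, attach first and fix afterward. Plate exactly as for your live sample, rinse off unbound particles, then fix with 4% PFA for 10 to 15 minutes and quench with 100 mM glycine. Keep the glass wet throughout.

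To confirm the cause, compare samples mixed before PFA with samples fixed and quenched separately, then mixed just before plating. The latter should have fewer double-positive spots but still look enlarged, because most clumps are now single-colored. That makes separate fixation useful only as a diagnostic.

Run your new protocol alongside them, mixing the colors before processing, and look for both spot size and overlap to return to roughly your live values. EGS won't separate existing aggregates, which may account for some of your 3%.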